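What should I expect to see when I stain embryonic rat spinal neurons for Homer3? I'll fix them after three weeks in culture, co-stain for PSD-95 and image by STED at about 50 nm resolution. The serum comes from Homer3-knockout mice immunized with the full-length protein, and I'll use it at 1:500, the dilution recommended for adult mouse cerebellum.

Many people would worry about resolving neighbouring synapses, but 50 nm is ample for that. The harder matter is that your protein has close relatives at the same address, and you are changing species, tissue and age at once. Such changes can turn the dominant member of a family into a rare one. Antibodies with a slight affinity for the others then supply most of the image, and the pattern still looks correct.

So you may well see puncta beside PSD-95 whether or not these neurons make Homer3. It is abundant in cerebellum, but that says little about your cultures. Homer1 and Homer2 share its conserved EVH1 domain and are also postsynaptic. Any binding to them would inflate the number of synapses that you score as containing Homer3.

You might expect the immunized mice to ignore Homer1 and Homer2 as self, but knockout hosts can raise antibodies to the paralogs that they retain. That is known from immunoblots in a different family, and I can't tell you whether it happens with your serum.

To find out, blot about 25 µg of your three-week cultures beside cerebellum and probe for all three Homers. Include purified standards, starting at 2–8 ng, so that you can compare amounts across antibodies. If Homer3 is there, stain control neurons and verified knockdowns of each member with identical settings. Real Homer3 puncta should fade with the Homer3 knockdown. Until you see that, describe any puncta only as synaptic labelling by the antiserum.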